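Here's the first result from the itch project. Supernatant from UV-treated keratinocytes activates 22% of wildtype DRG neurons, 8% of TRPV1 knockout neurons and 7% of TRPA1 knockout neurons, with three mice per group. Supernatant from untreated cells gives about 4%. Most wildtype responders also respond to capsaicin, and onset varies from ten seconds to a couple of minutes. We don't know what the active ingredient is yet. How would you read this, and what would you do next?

UV seems to release something whose effect depends on both channels, since either knockout removes most of the response above background. My best bet is an indirect mediator acting on neurons expressing both. However, TRPV1 deletion can weaken TRPA1 signaling, so a TRPA1 agonist alone could give this pattern. That effect varies between agonists and labs, so needs checking here. Capsaicin overlap doesn't identify the target.

I'd do these in order:

- Test wildtypes with 1 µM A-967079 or SB-366791, and compare low-dose cinnamaldehyde across genotypes. Measure amplitudes too, and score fast and slow responders separately. If only TRPA1 blockade works, and SB-366791 does block capsaicin, TRPV1 probably plays a supporting role.
- Test cell-free irradiated medium and catalase-treated supernatant, since UV can generate peroxide in medium.
- Use a 3 kDa filter and lipid extraction to narrow down the ingredient, aliquoting one batch throughout.

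Confirm with more mice, then use cheek injections to distinguish itch (scratching) from pain (wiping).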